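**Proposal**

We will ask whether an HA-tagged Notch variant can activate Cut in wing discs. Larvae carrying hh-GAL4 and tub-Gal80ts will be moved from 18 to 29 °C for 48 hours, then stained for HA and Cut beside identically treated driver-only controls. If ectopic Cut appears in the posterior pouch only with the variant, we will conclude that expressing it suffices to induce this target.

**Review**

With a timed release, I check whether the argument presumes a silent opening period, because some cells can respond long before the tissue does. Here, two hours can already give lone cells with Notch in perinuclear endoplasmic reticulum, probably through uneven escape from repression. That permits a single-cell pulse-chase, and would upset any latency calculated from a supposed six-hour start.

It may well happen in these discs, but the claim involves no latency. Whether a cell began at hour two or hour ten, Cut that is absent from controls is attributable to the variant. The conclusion would stand, so proceed with the single 48-hour endpoint.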